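Can a mutant lose more than you ordered? Replacing all the aromatic residues in the disordered segments of TDP43 stops the protein forming droplets and impairs RNA splicing. Yet two of them support splicing separately, and a narrower change stops droplets while largely preserving it.

Shuffling connections in a simulated neural network likewise overstates the value of learned wiring, probably because it also unbalances excitation and inhibition. The mechanisms differ, but both tests damage something besides their target.

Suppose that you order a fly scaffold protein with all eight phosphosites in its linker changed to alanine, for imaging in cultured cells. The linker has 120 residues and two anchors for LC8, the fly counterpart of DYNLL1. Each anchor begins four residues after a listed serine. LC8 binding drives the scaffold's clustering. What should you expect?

Two of those serines may double as binding contacts, and a sweeping edit cannot separate double duties. They resemble TDP43's two splicing residues, so we would suspect reduced clustering, wrongly credited to phosphorylation.

In mammalian 53BP1, an alanine five residues before an anchor weakens DYNLL1 binding, probably directly, and adds to a defect in the second motif. Your protein needs its own check. Order a main construct that preserves each anchor, at least five upstream residues and a small downstream margin. Order the protected substitutions separately, singly and combined, and compare their LC8 binding and clustering with the parent and an anchor-disabled control.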